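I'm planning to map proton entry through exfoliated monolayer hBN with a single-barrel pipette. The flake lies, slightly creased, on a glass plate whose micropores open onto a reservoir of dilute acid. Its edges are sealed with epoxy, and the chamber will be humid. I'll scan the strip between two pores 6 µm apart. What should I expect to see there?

Most people would worry about acid creeping around the flake, but your epoxy closes that route.

It leaves the space under the flake open to the pores, though. When a permeable cover fits imperfectly over a wet opening, liquid may extend into the gaps, bringing the reservoir within reach of places that seem cut off from it.

Your creases could be such gaps. On polymer-backed samples, monolayer hBN wrinkles that reach a hole can conduct micrometres out over the support, probably through water inside them. The evidence is limited, and I can only suspect the same with glass and liquid acid. I would expect noise on flat areas, possibly crossed by active lines about as wide as your meniscus. I can't predict their strength. Treating the whole strip as zero could inflate your background or make good glass seem cracked.

Since a crease connected to a pore may give real current over intact glass, map the creases first. Use atomic force microscopy on the assembled, filled sample, covering both pores and their neighbours, and follow each ridge to its ends. Take your zero from flat crystal away from ridges and pore rims. Then compare the maps. Channel transport should track a ridge back to a pore, while activity lacking that link calls for a leak check.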